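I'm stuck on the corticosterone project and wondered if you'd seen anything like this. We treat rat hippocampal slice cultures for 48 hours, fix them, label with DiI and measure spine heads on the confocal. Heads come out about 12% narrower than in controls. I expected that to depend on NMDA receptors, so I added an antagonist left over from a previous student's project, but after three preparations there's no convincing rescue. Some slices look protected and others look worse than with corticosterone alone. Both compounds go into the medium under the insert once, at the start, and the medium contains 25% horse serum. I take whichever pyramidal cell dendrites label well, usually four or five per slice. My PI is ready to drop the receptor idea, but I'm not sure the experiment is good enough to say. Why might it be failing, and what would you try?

My best bet is that sampling noise is hiding the answer, so I wouldn't drop the idea yet. I'd check these in order:

1. The measurement is too variable. A 12% change is about 60 nm, well below confocal resolution, and spines differ between dendritic compartments. Use only CA1 secondary apical branches at a set distance from the soma, deconvolve, and measure blind. Average by slice and compare sister slices within each preparation.
2. The antagonist is unsuitable or degraded. Check what it is, since MK-801 and glycine-site blockers can spare shrinkage that needs no ion flow, and serum binds lipophilic drugs. Use fresh D-APV at 50 to 100 µM, starting an hour early with a drop on top, and renew both compounds at 24 hours.
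3. Two days of blockade is itself changing spines. Run vehicle, corticosterone, APV and both, and check health with propidium iodide in spare slices.

The quickest check is to replot your existing data by slice. If controls scatter as widely as the "protected" and "worse" slices, those differences are probably noise. Use that spread to size the repeat, probably five or six preparations, and test the interaction between treatments.

Include 1 µM mifepristone as a likely positive control for rescue. If it protects and APV clearly doesn't, your PI has a good case.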